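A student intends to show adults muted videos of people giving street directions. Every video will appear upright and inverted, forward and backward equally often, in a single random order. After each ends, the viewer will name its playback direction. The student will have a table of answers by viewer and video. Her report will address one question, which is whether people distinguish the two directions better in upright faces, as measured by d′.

**1. When does mixing orientations in one sequence limit what this task can show?**

It does so when someone wants to credit differences in response bias or speed to face processing. In a mixed sequence, viewers lean toward "forward" for upright faces, judge inverted faces about neutrally and answer the inverted ones a little more slowly. When each orientation has its own block, those differences are not evident. It has not been shown that the mixing itself is responsible, as opposed to practice or the people recruited. Claims of that kind call for a matched, counterbalanced blocked control and a test of whether the differences shrink.

**2. Does this student need that control?**

No. Her only conclusion concerns sensitivity, and the upright advantage is of similar size in mixed and blocked presentations, roughly half a d′ unit. Her viewers may well favour "forward" for upright faces, but d′ is designed to separate discrimination from such a preference. Adding a blocked group would spend participants on a question that her report does not ask.

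**3. How should she carry out the work?**

She should keep the random order, use the same videos in both orientations and take answers after playback, as planned. She should note which videos contain a blink, because direction is harder to judge without one. Using identical videos ensures that this difficulty is represented equally in both orientations.

For each viewer and orientation, she finds H, the fraction of forward videos called "forward", and F, the fraction of backward videos called "forward". She calculates d′ = z(H) − z(F), where z is the inverse cumulative normal. She then subtracts each viewer's inverted score from the upright score and tests the mean difference against zero, giving its confidence interval. She should go ahead with her single mixed sequence and report a reliable positive difference as better discrimination for upright faces.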